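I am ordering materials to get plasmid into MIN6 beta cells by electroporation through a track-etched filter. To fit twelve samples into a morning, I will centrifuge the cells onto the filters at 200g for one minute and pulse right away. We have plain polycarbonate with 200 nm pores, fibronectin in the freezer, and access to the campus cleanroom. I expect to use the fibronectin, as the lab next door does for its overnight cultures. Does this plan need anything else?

Book the cleanroom and have some filters given about 12 nm of alumina by atomic layer deposition at 90 °C. Your neighbours' cells have hours to attach. Yours have minutes, and centrifugation does not guarantee a seal. On that schedule, INS-1 cells take up little plasmid on plain, PVP-coated or fibronectin-coated polycarbonate and far more on alumina, probably through faster adhesion.

That evidence covers one line and is thinnest for fibronectin. Pilot all your candidate surfaces with MIN6, using alumina as the positive control, identical pulses and your real timing. Choose by immediate uptake of labelled plasmid.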